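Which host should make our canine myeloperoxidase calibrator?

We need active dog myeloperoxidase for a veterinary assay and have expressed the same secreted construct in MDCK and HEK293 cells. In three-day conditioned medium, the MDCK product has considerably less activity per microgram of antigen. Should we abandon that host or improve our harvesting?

Most people would first harvest faster and colder, but that cannot revive enzyme already inactivated by hydrogen peroxide in the flask. This damage varies by host and can reverse your ranking.

Instead, keep cultures dark and replace their complete medium daily, including catalase. Adjust from 0.5 µM until one concentration gives plateau specific activity in both hosts, and spike harvests with 50 nM. Before measuring activity, immunocapture the myeloperoxidase and wash off the peroxide-consuming catalase. Evidence covers only a few lines, so verify rescue against untreated flasks, then choose using the protected samples.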